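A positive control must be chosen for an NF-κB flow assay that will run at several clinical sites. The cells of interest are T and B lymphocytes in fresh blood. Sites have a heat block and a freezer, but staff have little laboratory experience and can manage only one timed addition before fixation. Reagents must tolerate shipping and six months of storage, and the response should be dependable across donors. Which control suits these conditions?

I'd use PMA alone, dried in single-use tubes. It bypasses surface receptors and activates NF-κB through protein kinase C in essentially all T and B cells, whereas TNF, LPS and CpG each leave many lymphocytes unresponsive. This early signal doesn't need ionomycin, so you have only one reagent to keep stable.

Staff add heparinized blood, mix, incubate at 37°C for 30 minutes and fix. For isolated mononuclear cells, 50 nM is enough. Fresh whole blood may need more, so start around 200 nM and confirm dose and timing for your readout in several donors. Try adding 1 µg/mL ionomycin only if responses stay incomplete, and then avoid EDTA, which chelates the calcium it needs.

Supply one lot in foil with desiccant, with matching vehicle tubes in another cap color. Store them frozen and verify activity after trial shipping and six months.

If drying isn't practical, single-use DMSO aliquots work well, provided you can ship on dry ice and the freezers don't auto-defrost.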